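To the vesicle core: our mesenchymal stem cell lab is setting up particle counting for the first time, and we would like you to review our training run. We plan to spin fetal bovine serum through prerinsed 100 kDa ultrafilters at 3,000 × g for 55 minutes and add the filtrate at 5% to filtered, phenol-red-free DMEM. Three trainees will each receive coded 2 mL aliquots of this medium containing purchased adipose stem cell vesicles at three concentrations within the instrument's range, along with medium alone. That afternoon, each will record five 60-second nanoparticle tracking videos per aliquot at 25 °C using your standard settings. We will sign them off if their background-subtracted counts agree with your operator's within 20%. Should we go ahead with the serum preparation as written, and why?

The serum preparation has to provide a low, uniform background against which trainees and the core operator can count the same vesicles.

One possible objection is that ultrafiltration removes much more than vesicles. A 100 kDa membrane also retains lipoproteins, immunoglobulins and a good deal of albumin, so the filtrate may support cells differently from whole serum. No cells are grown here, however, and losing those scatterers helps particle tracking.

Serum could also foul the membrane, leaving a modest yield after 55 minutes. Each aliquot needs only 2 mL × 0.05 = 0.1 mL of filtrate, so slow filtration is unlikely to limit the exercise.

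Particles might instead come from the preparation itself. Prerinsing addresses membrane preservative and loose debris, and the DMEM is filtered. Whatever remains will be present in both the spiked aliquots and the medium alone, and the subtraction is there to account for it.

A subtler concern is that the blank could look clean while the spiked samples behave differently. Bright vesicles can mask faint background particles, the purchased stock may contain nonvesicular material, and vesicles may adsorb to tubes in protein-poor medium. These effects could bias recovery against the supplier's stated concentration. The reference here, though, is the operator's count of the same material at standard settings, which shares those biases. Measuring that afternoon also limits the opportunity for aliquots to drift apart, and a different depletion method would not remove handling differences, which are part of what is being tested.

Finally, a high background could make subtraction noisy enough to fail a competent trainee at the lowest concentration. But the membrane's pores are far smaller than the particles that tracking detects, the filtrate is then diluted to 5%, and all three vesicle concentrations lie within the instrument's range. The added vesicles should therefore dominate the counts.

The serum preparation should go ahead as written. It is very likely to give a sparse, consistent background, so that agreement within 20% will depend mainly on trainee technique and ordinary counting variation.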